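Dear Tomas,

It's easy to read a quick brightening and slow dimming of a running mouse's cortex as activation followed by suppression. Through cleared skull, both can occur without any calcium signal. Blood absorbs the light, and the brightening possibly reflects narrowing vessels. Mice with a calcium-insensitive label reveal the artifact.

Growth curves in wood hydrolysate deceive too. Bacteria can fade the medium, probably by degrading coloured components, so optical density understates their growth unless each culture's supernatant is subtracted. In both, the detector cannot separate the target from the material around it.

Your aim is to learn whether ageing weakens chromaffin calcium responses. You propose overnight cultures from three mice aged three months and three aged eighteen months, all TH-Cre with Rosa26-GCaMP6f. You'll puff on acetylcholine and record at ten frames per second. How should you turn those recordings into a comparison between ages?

You too will compare optical signals from specimens whose own contributions may differ, and such differences get read as changes in the target. Your interference is the cell's autofluorescence, which probably enlarges the baseline disproportionately in faint cells. Whichever age happens to supply more of them will seem less responsive. You can't spin this background off like a supernatant, though reporter-negative cells of each age can provide an estimate.

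Please don't assume that F/F0 evens out expression. TH-Cre coverage varies widely, Rosa26 notwithstanding, and barely fluorescent cells yield ratios some seven times lower with normal kinetics. Keep your settings identical, plot peak ratio against baseline for every mouse, and compare ages within brightness groups, reporting counts and half-widths too. If an apparent deficit comes from dim cells with normal timing, suspect labelling first and stain for GFP. Before ageing a cohort, consider Sox10-Cre, and check its more uniform labelling in several animals.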